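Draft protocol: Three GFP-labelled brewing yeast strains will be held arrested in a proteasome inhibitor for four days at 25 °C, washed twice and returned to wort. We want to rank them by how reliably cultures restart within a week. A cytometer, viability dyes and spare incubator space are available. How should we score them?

Comments: The handiest measurements report that a cell is intact, whereas your question concerns what it can do. Meeting one requirement leaves others untested, so successes get overcounted. A bacterial gene can similarly keep its reading frame, gain one codon and, for unknown reasons, yield no detectable enzyme activity.

Intact yeast could thus be credited with restarts that never come. Drug-arrested Leishmania can remain fluorescent and dye-excluding without regrowing, even reversing the ranking of lines. In yeast this is only a suspicion, so test it.

1. Pilot independent cultures of every strain and schedule, with untreated controls.
2. Record absolute stained counts at washout.
3. Rank by the fraction multiplying on day seven, with binomial intervals, and confirm by passage.
4. Adopt staining only if it predicts both restarts and failures.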